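An immunologist culturing mouse intestine overnight naturally assumes that its response will be in the tissue. Yet the villi, tiny projections of the lining, drop into the medium and can take the whole detectable response with them.

A parasitologist searching red deer hides is similarly misled. Nodules of one worm species come away with the skin, while another's mostly stay on the carcass, uncounted. In both cases, attachment decides what is examined, and attachment differs among the things being studied.

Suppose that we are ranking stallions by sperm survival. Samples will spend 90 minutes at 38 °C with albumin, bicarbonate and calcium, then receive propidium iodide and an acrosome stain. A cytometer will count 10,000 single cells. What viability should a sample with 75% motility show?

Counting single cells also selects by attachment. In this capacitating medium, motile sperm stick head to head, while dead ones tend to separate. The clumps go unexamined, like the carcass, so expect only about 45–55% viability and an inflated total acrosome reaction. A vigorous stallion could rank poorly.

Unlike shed villi, clumps cannot simply be collected and analysed, because separating live sperm damages their membranes. Record viability first with a fixable dye for 30 minutes, then fix in 2% paraformaldehyde. Wash, disperse with 1% Triton X-100 for ten minutes, wash again, and stain acrosomes in Accumax dissociation solution. Check against total motility: this sample should now read about 71% membrane-intact or higher.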